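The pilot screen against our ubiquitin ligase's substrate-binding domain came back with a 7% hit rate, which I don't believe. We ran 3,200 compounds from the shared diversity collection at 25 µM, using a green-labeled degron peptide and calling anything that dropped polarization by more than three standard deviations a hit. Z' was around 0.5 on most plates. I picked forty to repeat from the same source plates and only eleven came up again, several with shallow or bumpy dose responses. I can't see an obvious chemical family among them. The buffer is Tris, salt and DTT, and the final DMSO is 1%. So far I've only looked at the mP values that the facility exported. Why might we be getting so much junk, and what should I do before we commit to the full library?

I suspect plate noise plus compound interference, since poor repeatability suggests noise and your detergent-free buffer invites aggregation and sticking.

1. Get the raw parallel and perpendicular intensities first. Flag wells whose total (parallel plus twice perpendicular) differs from controls by over 30%, suggesting fluorescence, quenching or precipitation.
2. Map hits by well and dispensing order. Edges or stripes suggest handling problems, so rescore against plate medians, requiring at least 30% displacement.
3. Add 0.01% Tween 20, recheck the Kd, and retest your forty, including wells without protein.
4. Confirm survivors from fresh powder by SPR or another independent method.

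Before committing, repeat a few plates in duplicate, with unlabeled degron as the positive control, aiming for Z' above 0.6 and reproducible hits near 1% or below. If fluorescence dominates, switch to a far-red label.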